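A filter modelled on the most familiar positives makes its mistakes in one place, among real cases that lack the familiar property.

Microarray software scores DNA gains and losses partly by how many probes they span. Raising the score threshold seems rigorous, but it removes real short variants while long, shallow artifacts survive. Analysts do better to call generously, examine individual probes and confirm independently.

In genome assembly, a fragment representing a repeat can end in sequence from just one of its locations. Demanding an overlap right to its tip rejects it at the other places where it belongs. Accepting strong local matches and trimming the tip recovers those joins.

Both rules demand something that a true case needn't have.

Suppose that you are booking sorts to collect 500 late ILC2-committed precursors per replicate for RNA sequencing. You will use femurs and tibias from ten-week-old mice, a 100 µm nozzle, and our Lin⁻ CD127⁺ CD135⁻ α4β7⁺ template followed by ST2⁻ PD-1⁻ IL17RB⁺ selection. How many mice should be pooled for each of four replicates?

That number depends on an inherited gate, drawn for an earlier stage. Like the score threshold and the full overlap, α4β7 positivity suits the typical case, here the uncommitted progenitor. Late precursors correspond to the short variants and mismatched fragments. Few pass, so you would order too many mice and sequence an unrepresentative remnant.

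The marker timing has to be learned: α4β7 falls as IL17RB appears, while IL18Rα persists through commitment and fades only after ST2 appears. Correct the gate before budgeting.

1. Select live, single Lin⁻ CD127⁺ CD135⁻ cells at every α4β7 level.
2. Take ST2⁻ IL18Rα⁺ cells, then PD-1⁻ IL17RB⁺ cells, using fluorescence-minus-one boundaries.
3. Overlay α4β7, which should be high on PD-1⁺ IL17RB⁻ progenitors and low on your targets.
4. Measure recovery per mouse in a pilot sort with these gates. Divide 500 by that yield and round up to size each pool.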